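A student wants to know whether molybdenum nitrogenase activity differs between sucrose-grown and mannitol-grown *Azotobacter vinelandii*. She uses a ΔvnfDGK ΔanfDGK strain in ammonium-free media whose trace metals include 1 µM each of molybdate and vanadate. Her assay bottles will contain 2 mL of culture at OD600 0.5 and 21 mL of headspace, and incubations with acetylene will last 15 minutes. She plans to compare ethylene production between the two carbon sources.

Compare the blank-corrected ethylene rates as planned, and read them as molybdenum nitrogenase activity.

**Question 1. When would that reading be unsafe, and is it unsafe here?**

It becomes unsafe when cells have exhausted their Mo stores and are derepressed in rigorously depleted medium with vanadate. The double mutant then accumulates NifDK and can make as much ethylene as its similarly starved parent, together with a little ethane. Insertion of the vanadium cofactor into NifDK is a plausible but unconfirmed explanation. The student's media contain 1 µM molybdate, which is ample for making the normal cofactor. Her interpretation is sound, and she needs no extra metal analysis or immunoblots.

**Question 2. How should she set up the measurement?**

She should first estimate the signal, using headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. A round planning rate for Mo-replete cells is 15 nmol/min/mL at OD600 1, which predicts about 270 ppm. She should prepare standards extending well above and below that level and adjust them after a pilot bottle.

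Next, she should grow at least three independent cultures on each carbon source to the same growth phase. She should seal the samples, replace a tenth of the headspace with acetylene, and shake them identically alongside cell-free blanks. Injections of about 50 µL at 5, 10 and 15 minutes will show whether ethylene rises linearly.

**Question 3. How does she turn the readings into an answer?**

She subtracts the blank and calculates rate ≈ ppm × headspace mL / (25 × OD600 × culture mL × minutes). For her final time point, this is the corrected ppm multiplied by 0.056. She then reports the difference between the two group means with a confidence interval, treating each independent culture as one replicate. That difference describes how the carbon source affects acetylene reduction by molybdenum nitrogenase in whole cells.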